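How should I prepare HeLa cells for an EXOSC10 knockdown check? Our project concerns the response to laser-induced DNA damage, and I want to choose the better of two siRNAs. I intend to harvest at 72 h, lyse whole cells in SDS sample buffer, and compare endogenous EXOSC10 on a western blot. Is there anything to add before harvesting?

Harvest the cells as they are and run your usual blot. Pretreatment matters when imaging EXOSC10 laser stripes in HeLa, where the protein's heavy concentration in nucleoli makes stripes difficult to distinguish. There, a low dose of actinomycin D, 40 nM for 1 h, redistributes it to the nucleoplasm and brings the stripes out. A whole-cell SDS lysate contains EXOSC10 from both compartments, so moving it gains you nothing. Load equal amounts beside a non-targeting siRNA sample, normalize to a loading control, and choose the siRNA that leaves less protein.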